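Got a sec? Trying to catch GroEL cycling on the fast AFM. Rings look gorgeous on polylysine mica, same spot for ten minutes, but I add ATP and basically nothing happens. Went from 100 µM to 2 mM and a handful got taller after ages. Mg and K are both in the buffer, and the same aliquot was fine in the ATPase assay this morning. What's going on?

My bet is that the polylysine is holding the rings too tightly to cycle, and its positive charge may also tie up some ATP. Beautifully still particles that barely respond to saturating ATP fit a surface problem, and your ATPase result clears the protein. Even 100 µM should have been plenty.

Keep polylysine for static images. For cycling, try freshly cleaved bare mica, adsorbing for about ten minutes in 20 mM HEPES at pH 7.5, 50 mM KCl and 10 to 20 mM MgCl2. Aim for dense coverage, so neighbours keep each other upright. You want the weakest attachment you can image, so accept some wandering and track the rings frame by frame. If they won't stay on at all, use lightly biotinylated GroEL on streptavidin crystals on a bilayer. Diluting the polylysine ten to a hundredfold and rinsing well is quicker, but may still slow them.

The tip could also be suppressing movement. Check that first on your current sample by moving to an unscanned area with ATP present. If rings there switch, use a free amplitude of 1 to 2 nm and a setpoint around 90% of that. Mix the ATP in properly too, since a small addition can be slow to reach the surface.

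Finally, the height change with ATP alone is small and easy to miss. Add about 1 µM GroES with 1 mM ATP, because capping adds an obvious 4 to 5 nm. Caps that form in the tube but not on already adsorbed rings point to the surface. Once it works, record at several frames per second.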